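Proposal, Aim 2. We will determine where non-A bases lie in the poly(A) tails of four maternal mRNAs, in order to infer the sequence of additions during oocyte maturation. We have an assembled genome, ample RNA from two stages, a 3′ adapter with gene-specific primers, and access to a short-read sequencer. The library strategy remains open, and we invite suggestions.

Review. This aim draws a mechanism from a fine pattern, and the listed reagents invite measuring it in just one way. A procedure repeats its own errors faithfully, so a result can look settled and still move when the procedure changes. Repeated simulations of a ring-shaped peptide can agree on the wrong shape because all face the same energy barrier.

Here the reads would be the repeats, and ligation-PCR their common constraint. Such amplicons can put uridine level with adenosine at the first tail position when other methods find little enrichment. The cause is unknown and the evidence covers few transcripts, but you could end up proposing a uridylation step that hardly occurs.

Please commit to independently prepared libraries, since reanalysis cannot exclude this bias. Split each stage's RNA between amplicons and ribodepleted RNA-seq, aiming for a few dozen junction-spanning reads per transcript in the latter. Compare the presence, frequency and position of non-A bases separately. Only if junction uridine recurs should you search individual reads for uridine followed by adenosine and propose an order.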